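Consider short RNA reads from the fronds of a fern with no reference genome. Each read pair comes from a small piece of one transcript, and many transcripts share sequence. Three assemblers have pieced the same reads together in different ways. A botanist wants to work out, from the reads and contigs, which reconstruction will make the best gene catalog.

Run both RSEM-EVAL and TransRate, settling conflicts with separate measures, for the following reason. A read fits any copy of its transcript, so duplicates preserve fit, while omissions leave reads unexplained. RSEM-EVAL therefore follows completeness, and its size penalty can leave bloated, misassembled candidates on top. Short, correct fragments also fit reads cleanly, so TransRate tolerates fragmentation. Either alone thus largely predetermines the winner. Count proteins nearly covered by single contigs, then prefer fewer duplicated BUSCOs among similarly complete candidates. Findings vary between labs, so check whether your rankings diverge.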